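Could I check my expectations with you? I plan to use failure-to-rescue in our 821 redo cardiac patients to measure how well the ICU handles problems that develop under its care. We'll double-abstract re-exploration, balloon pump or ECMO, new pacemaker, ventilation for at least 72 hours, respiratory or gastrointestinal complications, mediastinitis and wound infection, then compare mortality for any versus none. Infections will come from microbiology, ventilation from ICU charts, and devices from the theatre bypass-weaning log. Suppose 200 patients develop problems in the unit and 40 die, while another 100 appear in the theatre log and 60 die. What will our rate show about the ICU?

Failure-to-rescue reflects ICU care only to the extent that the complications counted arose under that care. Ventilation charts and postoperative microbiology can capture such events. A bypass-weaning log, however, records devices placed in theatre because the heart could not separate from bypass unaided. Those patients arrive with the problem already established, and some may die without reaching the unit. Double abstraction would confirm these entries accurately while leaving their attribution wrong.

The effect is large. As planned, the rate would be 100 deaths among 300 patients, or 33%. For problems developing in the unit, it is 40 among 200, or 20%, while mortality in the theatre group is 60%. That group supplies a third of the denominator and three fifths of the deaths, adding about 13 percentage points. The comparison of any versus no complication would inherit the same distortion.

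A related concern is that mechanical support marks patients who are already close to death. Severity alone is no reason for exclusion, since shock that develops in the ICU and requires ECMO is exactly what a rescue measure should include. Timing is what matters here. Indeed, the theatre log will miss balloon pumps, ECMO and pacemakers first needed after ICU admission, so some true unit events may be absent unless another complication captures them.

The pooled 33% would therefore substantially overstate mortality after problems arising in the ICU, largely reflecting preoperative condition and intraoperative events. The figure that fits the question is 20%, subject to checking onset times and adding postoperative devices from ICU and procedure records. The 100 theatre cases should be reported separately as support initiated before admission, with deaths in theatre identified. Even the 20% cannot show whether the ICU performs well or badly without a benchmark using comparable patients and complication definitions.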